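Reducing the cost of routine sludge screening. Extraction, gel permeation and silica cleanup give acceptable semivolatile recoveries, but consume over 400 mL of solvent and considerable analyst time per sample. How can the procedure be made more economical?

Scale the whole procedure down, starting with how much extract is cleaned. Screening often needs only a fraction of it, and solvent use below 100 mL per sample is a realistic target.

Sonicate 1–2 g dry equivalent of well homogenized sludge, mixed with sodium sulfate, in three 10 mL portions of the current solvent, centrifuging between them. Replace the 25 mm gel permeation column with a 10 mm one, which uses about one sixth of the solvent, and reduce the load in proportion. Recalibrate the collection window so that lipids and sulfur remain excluded. Then replace the packed silica column with a 1 g cartridge and 10–15 mL of eluent. A smaller final volume or large volume injection restores sensitivity.

If labor is the main cost, QuEChERS with dispersive PSA/C18 cleanup uses about 10 mL of acetonitrile and is easily batched. It works best with GC-MS/MS, but leaves sulfur and more grease, and PSA retains acidic targets. Where pressurized liquid extraction is already available, silica in the cell combines extraction and cleanup for nonpolar targets. Without gel permeation, sulfur can be removed by refrigerating the extract overnight in isooctane with acid-activated, well-rinsed copper granules (10–40 mesh). These largely spare pesticides that fine powder degrades, but confirm recovery in spiked sludge extract.

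Compare old and new procedures on six to ten sludges, including the greasiest, plus a reference material. Count liner changes and reruns in the cost, as they can erase the savings. Keep the full procedure for confirming results near action limits, and check that any prescribed method permits the changes.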